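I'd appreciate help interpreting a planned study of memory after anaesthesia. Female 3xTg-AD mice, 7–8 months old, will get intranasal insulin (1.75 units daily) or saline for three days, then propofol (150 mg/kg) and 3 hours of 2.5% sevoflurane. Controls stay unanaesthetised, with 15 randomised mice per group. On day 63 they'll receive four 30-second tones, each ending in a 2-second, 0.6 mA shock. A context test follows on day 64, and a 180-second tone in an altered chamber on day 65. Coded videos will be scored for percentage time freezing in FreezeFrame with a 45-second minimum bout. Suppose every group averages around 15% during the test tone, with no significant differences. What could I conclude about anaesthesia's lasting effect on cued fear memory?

Memory of the tone becomes freezing, freezing becomes runs of motionless video frames, and those runs count only if they last 45 seconds. The major loss occurs at this last step. Mice usually freeze in bouts of seconds to tens of seconds, broken by small movements, and customary minimum bouts are around one or two seconds. A mouse freezing for 80% of the tone in 20-second bouts would score zero.

The supposed mean shows how much this matters. One qualifying bout occupies 25% of the 180-second tone, so each mouse scores either zero or at least 25%. A mean of 15% requires at least six of fifteen mice to score zero. Applying the same rule to every group does not cancel the loss, because large differences in shorter bouts disappear entirely.

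Nothing reliable could therefore be concluded about a lasting effect on cued fear memory, or about protection by insulin. The low, similar scores most likely reflect the scoring threshold. The setting should be checked, including whether it is in seconds or frames, and the videos rescored with a minimum of about one second, validated against manual scoring. Tone freezing should then be compared with the pre-tone baseline to confirm that controls remembered the cue before the groups are compared.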